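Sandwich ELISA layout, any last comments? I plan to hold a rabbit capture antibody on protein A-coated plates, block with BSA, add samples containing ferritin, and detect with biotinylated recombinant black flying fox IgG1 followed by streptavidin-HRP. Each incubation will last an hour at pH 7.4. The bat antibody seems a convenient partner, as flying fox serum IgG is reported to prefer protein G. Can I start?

You are counting on a reagent to ignore a surface because the mixture it belongs to favours a different one. Such a trend describes the mixture as a whole, and leaves room for individual components to stick firmly.

If your detector sticks to vacant protein A sites, which BSA won't reliably cover, wells will develop colour without ferritin. You would overestimate low samples or lose them in the background.

There is good reason to expect this. Recombinant black flying fox IgG1 binds protein A well enough to be purified on it, just as it can be on protein G. Serum may behave otherwise because it carries several subclasses, although that is only a suggestion. Judge a recombinant by its own subclass and Fc contact residues.

Coat the rabbit antibody directly onto ordinary high-binding plates, block, and keep the remaining steps. Protein G plates would bring the same problem. Since the evidence comes from resins, you can check your plates with a few wells containing everything except ferritin, with and without the bat antibody. Direct binding should show as detector-dependent colour on protein A that falls away on the directly coated plate.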